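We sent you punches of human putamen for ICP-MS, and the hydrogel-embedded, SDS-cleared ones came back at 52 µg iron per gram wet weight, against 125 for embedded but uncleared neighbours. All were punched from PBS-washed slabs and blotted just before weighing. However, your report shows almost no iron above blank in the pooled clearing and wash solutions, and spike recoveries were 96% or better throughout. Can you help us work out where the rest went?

The iron is probably still in the tissue, diluted by water. Hydrogel-embedded tissue swells during SDS clearing, and blotting doesn't remove water held in the gel. Going from 125 to 52 µg/g needs a 2.4-fold gain in wet mass, or only about 34% in each dimension, so each punch would contain less original tissue. That fits the clean solutions and good recoveries.

1. Check swelling first, using slab weights, photographs or thicknesses from before and after clearing. Multiply 52 by the ratio of cleared to uncleared mass or volume. A result near 125 closes the balance.

2. If a gap remains, send us the total solution volume and tissue mass so we can check what was detectable. Losing 73 µg from a gram of tissue into five litres adds only about 15 µg/L, which could hide in the reagent blank.

3. Compare several pairs, because putamen iron is patchy, although that should cause scatter rather than a consistent drop.

If you have no earlier measurements, weigh a few new embedded punches, clear half individually in small volumes, reweigh them, and send them whole with their solutions. We can then compare total iron per gram of starting weight. Use that basis from now on, since dry weight is also biased by the lipid that clearing removes.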